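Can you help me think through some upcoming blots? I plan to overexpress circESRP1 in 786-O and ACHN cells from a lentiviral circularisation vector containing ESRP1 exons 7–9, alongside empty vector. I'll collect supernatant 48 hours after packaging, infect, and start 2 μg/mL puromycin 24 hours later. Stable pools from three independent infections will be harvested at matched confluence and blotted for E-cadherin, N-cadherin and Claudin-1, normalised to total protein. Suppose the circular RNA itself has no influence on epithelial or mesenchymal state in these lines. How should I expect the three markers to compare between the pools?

The blots report the amount of each marker per unit of total protein. With an inactive circle, a difference would have to come from something else the construct makes or from how the pools were established.

One candidate is linear ESRP1, since ESRP1 protein promotes epithelial splicing and could shift these markers. Circularisation vectors do produce unspliced linear RNA, but this insert contains only exons 7–9 and cannot encode full-length ESRP1. The cassette is also expressed separately from the endogenous gene, so back-splicing does not consume that gene's own pre-mRNA. An effect would require an active fragment or a substantial indirect change in endogenous ESRP1, and nothing here makes either likely. RT-qPCR across exons outside 7–9 would check the latter.

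Infection and selection could also alter cell state, particularly if the insert lowered titre so much that only a few founder cells survived. Both arms receive virus and puromycin, however, and a short insert is unlikely to impose such a bottleneck. Starting selection at 24 hours is somewhat early but workable. Independent polyclonal pools average out integration effects, while matched confluence removes the main culture influence on junction proteins.

The readout itself could hide small differences, because these renal carcinoma lines, especially 786-O, can express little E-cadherin. A band near background gives unstable ratios, but would not consistently favour either pool.

E-cadherin, N-cadherin and Claudin-1 should therefore be about the same in circESRP1 and empty-vector pools within each line, with ordinary scatter and no reproducible direction. Baselines may differ between 786-O and ACHN. Provided junction-spanning RT-qPCR confirms overexpression, a consistent rise in E-cadherin and Claudin-1 with a fall in N-cadherin would be evidence against the assumption that the circle is inactive.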